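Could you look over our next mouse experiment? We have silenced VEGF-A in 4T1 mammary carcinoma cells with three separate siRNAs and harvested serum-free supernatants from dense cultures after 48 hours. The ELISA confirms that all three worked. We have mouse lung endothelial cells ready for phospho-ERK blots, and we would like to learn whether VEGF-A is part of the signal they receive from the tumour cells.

Find a submaximal dilution of your control supernatant, and make every comparison at that dilution. Dense tumour cultures can release more stimulus than endothelial cells need for a full response. The remaining VEGF-A, helped by other ERK activators, could therefore keep your bands dark at full strength.

1. Treat starved cells with control supernatant at full strength, 1:5, 1:20, 1:50 and 1:100, alongside a serum-free blank. Lyse after 5 minutes, and extend the series until the bands weaken.
2. Select a point slightly below maximum but clearly above the blank. The 1:20 starting point for glioblastoma IL-8 may not carry over to your mouse cells. If full strength is already submaximal, stay there.
3. Commit to that choice, then run independent replicates with all supernatants diluted equally in warm serum-free medium.
4. Restore VEGF-A to its concentration in the diluted control to test for rescue, and compare with a neutralising antibody.

A partial loss that can be rescued would show that VEGF-A contributes at the tested dose. It would leave necessity in a tumour unsettled, so state the dilution and include any full-strength blots.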